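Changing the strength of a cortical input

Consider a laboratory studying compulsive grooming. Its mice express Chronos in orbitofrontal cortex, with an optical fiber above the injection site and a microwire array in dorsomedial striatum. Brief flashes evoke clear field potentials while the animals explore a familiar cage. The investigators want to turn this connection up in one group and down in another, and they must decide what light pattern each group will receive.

Slice physiology suggests theta-burst for strengthening and low frequencies for weakening. These recipes succeed in some awake preparations, but in this pathway you should expect almost no change from theta-burst or 5 Hz. Five minutes at 60 Hz, by contrast, produces strong depression. The evidence is narrow and laboratories disagree, so screen the candidates before assigning any group a role.

1. Adjust power, usually to 8–30 mW, until 15 ms pulses at 0.2 Hz evoke reliable responses.
2. Record for 30 minutes before and after each candidate. Include time-matched mice given only test pulses, since responses drift.
3. Measure peak-to-peak amplitude over the 100 ms following each pulse. Retain electrodes whose baseline responses significantly exceed the amplitude in the preceding 100 ms.
4. Calculate 100 × amplitude / mean baseline amplitude in one-minute bins, and average within each mouse.
5. Subtract the controls' change from the stimulated group's change, and report a confidence interval.

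Use 60 Hz as a positive control when interpreting a flat result. Remember that a smaller field potential may reflect either weaker synapses or reduced cortical excitability.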